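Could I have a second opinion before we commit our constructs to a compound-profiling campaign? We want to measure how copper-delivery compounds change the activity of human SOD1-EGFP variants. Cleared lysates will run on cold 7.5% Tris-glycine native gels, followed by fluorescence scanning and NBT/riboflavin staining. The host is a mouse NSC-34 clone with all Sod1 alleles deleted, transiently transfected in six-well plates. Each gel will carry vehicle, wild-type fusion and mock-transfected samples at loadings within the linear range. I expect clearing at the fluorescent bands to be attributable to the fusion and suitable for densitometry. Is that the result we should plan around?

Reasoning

What else could clear the stain where the fusion runs? My first thought is endogenous SOD1, which could contribute its own activity and form mixed dimers with the human protein, making an inactive variant look active at a fluorescent band. Deleting every mouse Sod1 allele removes that route.

Mitochondrial SOD2 remains, and its tetramer is close in mass to a fusion dimer. Native mobility also depends on charge, however, and I expect the more acidic SOD1-EGFP to run ahead of it. The mock lane on each gel would show any host activity at that position anyway.

Next I consider the compounds, since some copper complexes scavenge superoxide themselves. Small complexes should mostly be diluted or separated from the fusion during lysis and electrophoresis, so a sharp false band exactly there seems unlikely. EGFP should stay fluorescent in a cold native gel and is scanned before the formazan can obscure it. I see no good reason for the tag to produce appreciable clearing itself.

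Transient expression will vary, and copper delivery may change how much protein accumulates as well as how much is active. The fluorescence scan already gives a measure of fusion abundance in the same band, while the vehicle and wild-type lanes and linear loadings support comparisons within each gel.

Yes, I would plan around that result with good confidence. Clearing at the fluorescent bands should reflect the fusion and be suitable for densitometry, so the campaign can go ahead as designed.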